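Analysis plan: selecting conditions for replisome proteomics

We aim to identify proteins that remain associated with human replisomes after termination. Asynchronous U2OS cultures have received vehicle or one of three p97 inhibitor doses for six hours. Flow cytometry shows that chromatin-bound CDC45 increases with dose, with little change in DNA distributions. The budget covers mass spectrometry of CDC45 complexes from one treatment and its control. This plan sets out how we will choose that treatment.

The usual choice would be the dose giving the most CDC45 with an undisturbed DNA profile, but that profile also survives when all phases slow together. Inhibiting p97 appears to have this effect. Because stalled forks retain CDC45, we could purify unfinished replisomes and mislabel their partners as post-termination proteins. Selection will therefore depend chiefly on measured progress through S phase.

1. We will label parallel cultures with 10 µM EdU for 30 minutes before any treatment, and fix one as the baseline.
2. After washing out the label, we will add vehicle or each dose.
3. We will collect at three hours, six hours, and the time vehicle cells need to complete replication, as established in a pilot.
4. Samples will be stained for EdU, DNA and phospho-histone H3. We will avoid relying on CENPF or nuclear size to gate G2, since p97 inhibition reduces both.
5. For undivided labelled cells, we will compute position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). The primary outcome is its gain over baseline. We will also report the labelled fractions reaching 4N or returning to G1. A run counts only if vehicle cells advance from about 0.5 towards 1.
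6. We will compare mitotic fractions and give separate dishes a closing EdU pulse. That pulse measures current synthesis, but cannot show distance covered.

A dose will qualify if its cohort keeps pace, synthesis is normal, and G2 cells carry excess CDC45. Any dose with a lagging cohort will be treated as a possible mixture of stalled and terminated replisomes, even at matched DNA content.

We will confirm retention by depleting LRR1 or UBXN7. If no dose qualifies, depletion will supply the proteomics material, provided it passes the same checks. Arrest outside S phase is inferred from markers, and we will report it as an inference.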